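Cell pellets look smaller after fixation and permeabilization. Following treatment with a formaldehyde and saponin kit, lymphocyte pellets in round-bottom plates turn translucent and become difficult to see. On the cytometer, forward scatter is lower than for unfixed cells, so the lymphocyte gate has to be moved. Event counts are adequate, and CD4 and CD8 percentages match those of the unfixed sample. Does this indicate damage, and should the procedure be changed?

No, this is normal, and the procedure does not need changing. Fixation and permeabilization alter the cells' size and refractive properties, so they scatter less light. That accounts for both the translucent pellet and the lower forward scatter. Adequate event counts and matching CD4 and CD8 percentages argue against any meaningful or selective loss.

Set the lymphocyte gate on a fixed, permeabilized sample and save it as a separate template. Raise the forward scatter gain if the cells sit close to the debris, and check that the threshold is not clipping the lower edge of the population. Backgating on CD3, or on CD4 and CD8, will confirm the position. Because scatter separates dead cells poorly after fixation, use a fixable viability dye beforehand.

The main practical risk is discarding a pellet you cannot see. Permeabilized cells pack less readily, so if recovery ever falls, spin at 600 to 800 × g for five minutes after fixation, flick the plate once, and blot without a second flick. V-bottom plates give tighter pellets when cells are scarce. Keep saponin in the intracellular antibody mix and the washes that follow, since its effect is reversible.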